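**Before running an inducible complementation**

A reporter that goes dark on adding a drug seems to prove that the activating domain under test was working. In the parasite *Plasmodium berghei*, that can be wrong. The drug releases both the domain and its DNA-binding carrier, TetR, and the carrier can activate the reporter alone.

Fly researchers can be misled too. Extra enzyme in clock cells may redistribute activity between day and night, but so can an irrelevant protein, possibly through the cost of production. Controls that produce neither make the enzyme look special.

The mechanisms needn't be related. Both controls remove more than the feature being tested, and so exaggerate its importance.

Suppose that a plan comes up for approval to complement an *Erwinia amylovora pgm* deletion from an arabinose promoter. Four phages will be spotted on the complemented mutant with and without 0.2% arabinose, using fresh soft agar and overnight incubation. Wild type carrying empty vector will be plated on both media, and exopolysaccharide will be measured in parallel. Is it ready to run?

The gene corresponds to the domain or enzyme, and arabinose to the carrier or production cost. No lawn here has the defect and the sugar without the gene, so rescue by sugar would be recorded as complementation.

The plan needs another strain. Arabinose by itself restores this mutant's susceptibility to some phages, by an unknown route that pathway charts don't predict and exopolysaccharide measurements don't reveal.

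1. Put the empty vector into the mutant.
2. Plate it beside wild type and the complemented mutant, with and without 0.2% arabinose.
3. Titrate every phage, dividing by the wild-type titer on the same medium.
4. Credit *pgm* only with the gain over the empty-vector mutant on arabinose.
5. If those two are equally sensitive, repeat with a native promoter or non-sugar inducer.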